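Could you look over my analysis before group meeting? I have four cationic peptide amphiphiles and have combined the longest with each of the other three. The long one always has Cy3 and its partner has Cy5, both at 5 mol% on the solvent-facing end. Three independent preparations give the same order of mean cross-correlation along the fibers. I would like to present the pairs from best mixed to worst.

Your replicates show precision, but they would all repeat any dye effect. Even labels placed like yours can give different correlation means and distributions when they trade places. Why this happens is unproven, so test your own pairs.

1. Make the four missing conjugates and image all six co-assemblies. Plot per-fiber correlations separately for each assignment. If the order changes, or the shifts resemble your between-pair differences, use the pictures only to spot self-sorting or large blocks.

2. Premix unlabeled monomers in hexafluoroisopropanol, dry, dissolve in dilute acid, and add base slowly until circular dichroism near 220 nm levels off. Leftover micelles would distort what follows.

3. At constant total concentration, compare several compositions with the mole-fraction-weighted average of the pure signals. Differences beyond replicate error point toward mixing. A match says little when the pure signals are alike.

4. Dilute unlabeled 1:1 and pure fibers 100-fold into D2O, checking that they remain assembled. Track each monomer's mass from minutes to days. Converging exchange curves support mixing.

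Present the qualitative order on which steps 3 and 4 agree.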